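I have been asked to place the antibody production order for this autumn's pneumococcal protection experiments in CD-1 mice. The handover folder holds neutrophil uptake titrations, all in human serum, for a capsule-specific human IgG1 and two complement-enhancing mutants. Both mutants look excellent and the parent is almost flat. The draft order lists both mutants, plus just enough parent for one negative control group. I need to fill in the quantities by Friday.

The quantities depend on the groups, and the groups assume that the parent will do nothing. I only know that it does little with human complement. With mouse complement it could be active enough to protect, and then I would have no negative control.

Before ordering, I'll repeat the titrations with our human neutrophils in 2.5% CD-1 serum, which should be enough, beside 2.5% human serum depleted of IgG and IgM. I'll dilute twofold from 8 µg/mL. Each serum gets no-antibody and irrelevant IgG1 wells, and every candidate also goes into serum heated at 56°C for 30 minutes. From the raw fluorescence curves, I'll divide parent concentration by mutant concentration at equal uptake. A smaller ratio in mouse serum means budgeting for a smaller effect and probably more animals.

That ratio can't give me a protective dose, and the evidence behind it is thin, so the mice must settle the matter. I'll order parent for groups at the mutant dose and at triple that dose, roughly four times one mutant group's supply, and add an irrelevant IgG1 as the negative control.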